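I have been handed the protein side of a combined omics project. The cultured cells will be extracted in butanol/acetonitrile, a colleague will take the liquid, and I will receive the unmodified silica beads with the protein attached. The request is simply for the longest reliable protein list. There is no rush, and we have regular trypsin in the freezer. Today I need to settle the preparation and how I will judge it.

My instinct is to let the tubes sit overnight at room temperature, but spare time is a poor reason to choose that. With these aggregates, I would probably see only about four proteins for every five available from a hot, rapid digest. I need to order heat-stable rapid trypsin, since I cannot count on our stock at 60 °C.

Per 100 µg of protein, I will use 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. I will add enzyme at 1:25 and shake for an hour at 60 °C and 1,000 rpm. The supernatant then gets 50 µL of 2.5% trifluoroacetic acid before desalting.

I would normally judge success by missed cleavages. Here that could steer me toward the shallower overnight digest, because unrecovered protein never enters the calculation. I will look at identifications, coverage and replicate agreement instead.

This rests on little evidence, and it does not show that long incubation itself does harm. Four matched aliquots each way should tell me whether it holds for our cells.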